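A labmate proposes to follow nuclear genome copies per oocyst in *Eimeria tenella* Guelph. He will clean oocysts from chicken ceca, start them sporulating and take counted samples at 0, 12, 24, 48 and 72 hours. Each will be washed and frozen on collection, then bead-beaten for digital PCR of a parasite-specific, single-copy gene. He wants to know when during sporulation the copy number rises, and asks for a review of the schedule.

The schedule is right for this question. There is a reason to delay extraction from cecal *E. tenella*, but it applies to nuclear shotgun sequencing. There, fresh oocysts can yield much DNA and few parasite reads, and extracting just after sporulation can cost about 90% of the depth reached after five weeks in agitated 2% w/v potassium dichromate at 21 °C.

Here, sporulation itself is the subject. A 12-hour sample left under those conditions would go on developing and cease to represent 12 hours. The assay also counts a parasite-specific target per oocyst, so there is no shared pool of reads for other DNA to use up.

He can carry out the work in the ordinary way.

1. Clean the oocysts promptly and take the zero-hour sample before starting the incubation, recording the time since harvest.
2. At each time point, mix the suspension, withdraw replicate portions and count the oocysts. Score their developmental stage under the microscope.
3. Wash away the sporulation medium and freeze the pellets immediately, so that each preserves the intended stage.
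4. Bead-beat all samples with the same settings. Look for intact oocysts and sporocysts afterward, because unequal breakage between stages could distort the curve, and improve lysis if many remain.
5. Purify the DNA and run digital PCR with positive and no-template controls, diluting samples into the instrument's counting range.
6. Convert each result to copies in the whole extract and divide by the number of oocysts processed. Plot recovered copies per oocyst against time, alongside the stage scores.

None of these steps would benefit from weeks of storage, which would erase the differences he wants to measure. I recommend approving the plan and freezing each sample as soon as it is taken.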